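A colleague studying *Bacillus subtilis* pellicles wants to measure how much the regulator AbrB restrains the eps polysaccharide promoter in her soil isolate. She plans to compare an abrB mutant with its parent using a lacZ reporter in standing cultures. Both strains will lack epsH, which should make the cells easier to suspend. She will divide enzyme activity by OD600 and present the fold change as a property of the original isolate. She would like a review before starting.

Numbers like these come from two measurements on a sample: enzyme activity released from the cells, and turbidity as a stand-in for biomass. Removing matrix makes that sample easier to handle, but the resulting ratio belongs to matrix-deficient cells.

Putting the deletion in both strains does not guarantee that its influence cancels. In *Vibrio fischeri* ES114 grown statically with calcium, a litR deletion roughly doubles sypA reporter activity when both strains lack sypQ, and barely raises it when the polysaccharide genes are intact. Whether *Bacillus* behaves similarly is a question for her own comparison, so I recommend these changes.

1. Add the matrix-intact parent and abrB mutant, with the same reporter. This is the essential change, because her claim concerns intact cells.
2. Grow all four strains together, with biological replicates, in the medium and standing conditions used for pellicles.
3. Sample films and clumps along with the liquid. Matrix mutants may still leave surface growth, and missing it could spoil both comparisons.
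4. Divide mutant activity by parent activity within each background. If the two ratios agree closely, she can keep the epsH deletion for this promoter and condition.
5. If they differ, report both without choosing. Disagreement does not reveal its cause, and the sticky pair is not automatically the accurate one.
6. As a first, unproven attempt at settling it, harvest each entire culture, including wall growth. Break the cells mechanically, confirm lysis, and express activity per total protein.

If the gap closes from either side, the routine assay was probably responsible, and she should use the whole-culture value. If it survives verified recovery, lysis and normalisation, the backgrounds really differ, and she should describe her isolate with the intact ratio.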